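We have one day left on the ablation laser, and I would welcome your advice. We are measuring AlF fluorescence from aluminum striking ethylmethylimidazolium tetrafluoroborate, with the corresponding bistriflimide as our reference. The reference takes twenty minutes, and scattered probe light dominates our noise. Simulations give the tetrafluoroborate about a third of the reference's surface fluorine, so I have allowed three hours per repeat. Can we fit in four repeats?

AlF yield depends strongly on which anion carries the fluorine, and simulated exposure does not predict that dependence. Tetrafluoroborate roughly matches bistriflimide despite exposing much less fluorine. Triflate goes the other way, giving a tenth or less despite similar exposure. No modest correction covers both, so use a measured ratio for the anion in hand.

For yours, start with r = 0.9–1.3. Because background dominates, the time for equal signal-to-noise is the reference time divided by r². That gives about 12 to 25 minutes per repeat. Four repeats, each with its own reference, should take about three hours altogether, plus sample changes and pumping.

Alternate the liquids at identical fluence. Integrate each trace over ablation–probe delay, ending before wall-scattered AlF arrives. Calculate r from the first pair and adjust the schedule, because the range I quoted comes from only one apparatus. If the yield is unexpectedly low, check an independently sourced sample verified by proton and fluorine NMR.

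Don't assume you can squeeze triflate into the spare hours. With your background, it could need 100 to 200 times the reference duration.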